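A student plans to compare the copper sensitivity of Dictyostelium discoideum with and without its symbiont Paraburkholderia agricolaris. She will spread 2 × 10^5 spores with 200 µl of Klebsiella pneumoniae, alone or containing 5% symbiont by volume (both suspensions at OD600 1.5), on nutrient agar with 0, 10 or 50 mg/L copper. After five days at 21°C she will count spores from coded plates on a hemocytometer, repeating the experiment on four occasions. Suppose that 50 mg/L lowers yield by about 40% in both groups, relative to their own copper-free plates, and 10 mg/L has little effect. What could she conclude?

Let's ask what dividing by each group's copper-free yield cancels. It removes any constant proportional cost of carrying the symbiont. The 5% smaller Klebsiella inoculum also matters little, since the bacteria make that up in a fraction of a doubling.

What might not cancel is copper acting on the bacteria. At 50 mg/L, roughly 0.8 mM before binding to the medium, it could thin the food lawn or suppress the symbiont. Both groups eat the same food, so a thinner lawn mainly limits our ability to attribute the loss to direct toxicity. Suppressing a costly symbiont could hide extra sensitivity, but we would need the two effects to balance closely, and nothing here suggests that. Checking spores from copper plates for the symbiont would show whether infection persisted.

So we can conclude that 50 mg/L copper reduces spore yield by about 40%, that 10 mg/L has little effect, and that adding P. agricolaris gives no detectable protection or sensitization under these conditions. She should report the copper-by-symbiont interaction on log counts with its confidence interval, since four experiments could miss a modest difference. The result applies to spore production in this co-culture at these nominal doses.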